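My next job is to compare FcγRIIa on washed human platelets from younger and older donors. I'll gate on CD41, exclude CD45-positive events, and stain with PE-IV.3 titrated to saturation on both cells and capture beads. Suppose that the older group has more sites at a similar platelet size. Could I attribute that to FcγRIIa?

I'd be naming a protein from an antibody used at full occupancy, where binding to close relatives can swell a count. That requires a relative on the measured cell. On basophils, IV.3 can bind the abundant FcγRIIb, which is why each tube needs unlabeled aglycosylated 2B6 first. Labs disagree about the extent, so anyone counting those cells should compare blocked and unblocked staining.

Platelets, however, lack FcγRIIb, and my gate excludes leukocytes stuck to them. There is nothing for 2B6 to cover, and I can read a higher count as more surface FcγRIIa.

I'll go ahead without it: cold cells in azide buffer, our validated Fc block, about 20 minutes with IV.3, and a cold wash. I'll convert with that day's beads, subtract the converted fluorescence-minus-one background, and report antibody-binding sites per platelet.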